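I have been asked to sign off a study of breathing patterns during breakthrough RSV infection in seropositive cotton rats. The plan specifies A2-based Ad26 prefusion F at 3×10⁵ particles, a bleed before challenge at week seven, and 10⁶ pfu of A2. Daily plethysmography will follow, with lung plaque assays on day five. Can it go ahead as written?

The plan assumes that a small treatment gives each subject partial protection. That needn't follow. With a nearly all-or-none response, a small treatment changes how many subjects are protected, while those that respond still resist even a heavier challenge.

At this dose, then, I expect some rats to stay seronegative and become infected, and the rest to seroconvert and keep A2 out of their lungs. The group average would look like partial protection, although almost no individual would be what we want. We might even attribute altered breathing to breakthrough when it reflected inflammation from the large inoculum.

I'll send it back with one substitution. Tenfold extra A2 hardly ever breaks through in seropositive rats, even at low vaccine doses, and it tends to raise background alveolitis. Marginal vaccination becomes useful when paired with the other subgroup, so I want RSV B Wash 18537 at the standard 10⁵ pfu. Our dose can stay within 2×10⁵ to 6×10⁵ particles, subject to a pilot seeking about three quarters seroconversion. I'll size the study from that pilot and analyse the seropositive, infected rats separately.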